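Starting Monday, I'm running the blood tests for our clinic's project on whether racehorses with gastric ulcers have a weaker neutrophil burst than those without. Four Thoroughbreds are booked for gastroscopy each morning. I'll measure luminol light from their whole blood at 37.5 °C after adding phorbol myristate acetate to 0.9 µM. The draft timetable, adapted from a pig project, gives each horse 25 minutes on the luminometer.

Those slots won't work. Pig blood peaks within about 10–15 minutes, whereas these samples will probably need 50–60. At minute 25 I'd be calling a point on the rising slope the maximum, and a horse with a delayed burst could seem impaired.

I'll rebook for no less than 90 minutes per sample, staggering the tubes in a dark heating block and reading each every 5 minutes. Horse data are sparse, so the first morning will be my pilot. Unless all four curves have clearly turned down, I'll keep reading and extend the later sessions.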